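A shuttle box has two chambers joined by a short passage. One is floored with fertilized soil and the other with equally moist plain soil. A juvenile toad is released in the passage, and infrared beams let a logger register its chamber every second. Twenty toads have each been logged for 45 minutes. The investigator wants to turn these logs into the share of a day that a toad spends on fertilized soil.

Let p(t) be the probability that a toad is on fertilized soil at time t, ignoring the passage. Expected occupancy over a recording of length T is the average of p(t) across that recording.

Suppose, as a simplification, that toads freeze or explore impartially for a time s, giving p = 0.5, and then choose resting places, giving p = q. For T ≤ s, expected occupancy is 0.5. For longer recordings it is

[0.5s + q(T − s)] / T = q + (0.5 − q)s/T.

The short result does not contain q at all. Extra toads merely tighten its confidence interval around 0.5, placing no limit on later avoidance. Logging frequency appears in neither expression. Only increasing T reveals q, so a null from these logs would be inconclusive.

Therefore, log for about 24 hours, even if only every 15 minutes. Calculate 100 × fertilized time / (fertilized time + plain time) per toad and test against 50% with a Wilcoxon signed-rank test. Since s is unknown and time of day may also matter, plot hourly and cumulative occupancy, and continue if the estimate drifts.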